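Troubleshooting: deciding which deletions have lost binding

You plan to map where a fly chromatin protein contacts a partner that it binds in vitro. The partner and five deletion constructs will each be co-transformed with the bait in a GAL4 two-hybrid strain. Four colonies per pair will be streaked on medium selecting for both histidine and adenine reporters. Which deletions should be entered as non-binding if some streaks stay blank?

The weak point is the four colonies behind each blank. Under this double selection, the real binding pair BEAF-32B and Pbro activates the reporters in only 5–10% of colonies. At 10%, four picks all fail with probability 0.9^4, or about two times in three. Your proteins could behave similarly, so check the full-length pair first.

Patch about 100 colonies individually on reporter medium, with 100 each of bait plus empty prey vector and prey plus empty bait vector. Do not pool them, as that loses the proportion responding. Compare the pair with each control by Fisher's exact test, adding colonies if a small excess misses significance.

If a minority responds above background, first try scoring 50–100 colonies for every deletion. Use plates lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, and count patches that both grow and turn blue. Confirm rare positives by a new transformation and a pull-down. Enter zero responders as "not detected", with a 95% upper bound near 3/n for n colonies. Leave any deletion with only four blank streaks unclassified.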